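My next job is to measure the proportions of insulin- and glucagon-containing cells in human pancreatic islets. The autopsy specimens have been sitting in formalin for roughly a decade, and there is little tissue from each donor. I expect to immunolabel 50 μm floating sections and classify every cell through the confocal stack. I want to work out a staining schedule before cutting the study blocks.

My proportions will be wrong if one marker labels the whole thickness and the other labels only the faces. In human brain stored for years in fixative, some antibodies give weak or surface-only staining after a 72-hour incubation, and repeating the primary improves it without antigen retrieval or clearing. I don't know that pancreas behaves the same way, so I'll find out on offcuts.

I'll begin with 72 hours at 4 °C in PBS containing 0.3% Triton X-100 and 2% horse serum. If both hormones show clearly throughout, that will do.

If either is poor, it would be premature to write off the specimen. I'll take three consecutive sections and give one a single round, another three 72-hour rounds with newly prepared primary at my usual dilution, and the last no primary. Washing and secondary come at the end. Then I'll view their surfaces and centers without changing the confocal settings.

The longer schedule costs six more days and two more doses. I'll pay that if islet cells become more distinct from their surroundings, and otherwise I'll try retrieval.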